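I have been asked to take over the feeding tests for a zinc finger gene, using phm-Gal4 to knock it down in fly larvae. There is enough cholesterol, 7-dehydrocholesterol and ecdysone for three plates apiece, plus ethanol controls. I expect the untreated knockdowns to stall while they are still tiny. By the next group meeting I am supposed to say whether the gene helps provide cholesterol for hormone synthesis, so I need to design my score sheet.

Ordinarily I would tick "rescued" for anything past the first instar, but that could point me to supply for no good reason. Both sterols get most larvae with a generally weakened ecdysone pathway to a small second instar, probably because RNAi leaves some activity. A few on ethanol may get there too.

My sheet therefore needs furthest stage and body size. I will compare each sterol's third-instar fraction with ecdysone's, against the ethanol baseline, and keep the cholesterol plates going. I will propose a supply role only if those animals develop normally.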